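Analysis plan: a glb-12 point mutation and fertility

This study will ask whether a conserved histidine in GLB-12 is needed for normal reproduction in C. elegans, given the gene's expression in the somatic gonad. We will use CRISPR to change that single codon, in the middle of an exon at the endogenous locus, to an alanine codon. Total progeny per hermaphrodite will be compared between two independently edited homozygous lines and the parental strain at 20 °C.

Loss of somatic gonad expression is a concern when an array carries the glb-12 flanks without the native introns, as in a cDNA rescue. Co-injected intron fragments remedy that omission. Here the substitution is made in the chromosome, where every intron and both flanks stay in place, so neither fragments nor a comparison of mixes with and without them is required.

We will confirm each edit by sequencing and outcross both lines. Individual L4 animals will be plated, transferred daily until laying ends, and their progeny counted blind to genotype. All three strains will be run together on each of three occasions. Animals lost from plates will be reported and excluded, while sterile animals will be retained with a count of zero.

The mother is the unit of analysis. We will estimate each line's difference in mean brood size from the parental strain, with a 95% confidence interval and occasion as a blocking factor. A reduction shared by both independent lines will be attributed to the edit, and injections will proceed with the standard CRISPR mix.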